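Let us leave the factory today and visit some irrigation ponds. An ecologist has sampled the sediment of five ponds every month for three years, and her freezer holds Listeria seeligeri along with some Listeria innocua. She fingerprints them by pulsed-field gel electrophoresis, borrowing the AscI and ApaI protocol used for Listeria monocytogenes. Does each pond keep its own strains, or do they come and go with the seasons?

You might want to analyse only isolates with two good fingerprints. But whole clones of L. innocua, even the commonest and longest established, can yield nothing usable with ApaI while typing well with AscI. Discard them and a stable pond may seem full of passing visitors. The evidence comes from a few dairy plants, so for ponds, and for L. seeligeri, she must measure the failure rate herself.

First, and this matters most, she admits every confirmed isolate with a good AscI pattern. Within each species she clusters these by Dice similarity and UPGMA at 1.5% position tolerance, grouping those she cannot tell apart.

Second, she gives each failed ApaI digest one more try, with a new plug and a control strain that ApaI is known to cut. Will the XbaI-digested size standard do? No, because it never met the ApaI. A failed control means fixing the run, and failure with both enzymes points to the plug.

Third, if the control cuts, AscI cuts the plug, and ApaI still gives nothing, she stops and writes "ApaI non-typeable".

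Fourth, she names each pulsotype by its AscI pattern plus its ApaI pattern or that status. "Not tested" is a different entry. She checks that her software retains bandless entries, and flags typeable and non-typeable isolates with one AscI pattern as possible relatives.

Fifth, since unrelated strains could both fail, she sequences representatives across ponds and dates. Multilocus sequence types lend support but may be coarser than AscI. Genomes resolve more.

Sixth, she applies a threshold chosen beforehand, say recurrence in one pond over at least six months, and marks single-enzyme calls. Remember that runoff could keep reintroducing a strain.

Finally, she tabulates failures by AscI type and by run. Those tracking a type suggest biology, and those tracking a run suggest technique. Then she lists persistent strains from AscI alone and explains any that her main list lacks.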